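How much does an experimenter remove without meaning to? I have been reading about AMPK, an energy-sensing enzyme. Made in bacteria, it phosphorylates itself at a site that steadies its drug pocket. Replacing one cysteine also abolishes that modification, possibly because cysteine oxidation drives it, so a working enzyme can seem insensitive to drugs.

Likewise, immunologists deplete Sec22b to stop deliveries from the endoplasmic reticulum, but endosomes carrying the enzyme IRAP can vanish too, perhaps through misrouting. Both support antigen presentation, so the delivery route may get undue credit. In each case, one intervention causes two losses, and only one is counted.

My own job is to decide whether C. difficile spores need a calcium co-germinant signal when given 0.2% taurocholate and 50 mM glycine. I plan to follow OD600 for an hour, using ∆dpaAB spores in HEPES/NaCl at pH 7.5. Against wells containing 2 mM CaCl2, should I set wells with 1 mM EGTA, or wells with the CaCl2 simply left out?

The first option strips out a component entirely to test just one of its uses, and anything else that depends on it will fail too. EGTA is my cysteine swap or knockdown, and the signal is my intended target. The uncounted loss is something I could only learn from the spores: they appear to need low-micromolar calcium, probably as a cofactor, far below signalling levels. EGTA would block germination, and I would wrongly call the signal essential.

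Unlike those researchers, I can separate the two losses by concentration. I will leave out the CaCl2, keep the untreated buffer, and label those wells "no added calcium". Germination there would show that the signal is dispensable. Separately, I will titrate EGTA from 0 to 50 µM. At the lowest dose that largely blocks germination, typically near 5 µM, I will compare no addition, EGTA, equimolar CaCl2, and both. At least partial rescue, without stimulation by that calcium alone, would support a distinct trace requirement.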